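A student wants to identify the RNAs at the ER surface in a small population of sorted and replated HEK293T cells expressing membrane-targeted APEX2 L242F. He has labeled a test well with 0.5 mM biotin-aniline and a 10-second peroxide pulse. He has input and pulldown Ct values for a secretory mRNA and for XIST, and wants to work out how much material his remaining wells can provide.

The 0.5 mM concentration stands out, because it is a convention borrowed from protein labeling. To see why it matters, follow the molecules.

Captured RNA equals available RNA multiplied by the fraction tagged and retrieved. Each PCR cycle ideally doubles the product, so the enriched-to-input template ratio is 2^(Ct_input − Ct_enriched). Correcting for sampling gives percent recovery:

R = 100 × k × 2^(Ct_input − Ct_enriched).

For equal cDNA fractions, k = input mass reverse transcribed ÷ pulldown RNA mass ÷ fraction of eluate reverse transcribed.

Simply extrapolating from his well treats R as fixed. Yet tagging requires probe radicals, and supplying more probe raises R. That helps only if distant RNA does not gain disproportionately, so define specificity as S = R_secretory ÷ R_XIST.

At 5 mM, biotin-phenol substantially inflates off-target recovery. Biotin-aniline raises target recovery while preserving S, possibly through faster radical quenching, and alone scarcely harms cells.

He should therefore load 5 mM biotin-aniline for 30 minutes at 37°C, retain his 10-second pulse of 1 mM peroxide, and adopt the change if R rises while S holds. Nothing here proves 5 mM optimal.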